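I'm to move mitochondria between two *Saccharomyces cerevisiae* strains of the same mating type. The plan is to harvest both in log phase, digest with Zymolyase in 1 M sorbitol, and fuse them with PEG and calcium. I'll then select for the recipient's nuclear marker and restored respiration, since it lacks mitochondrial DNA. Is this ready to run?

I'd be stripping off a covering to get something bulky inside. When size is the only argument for doing that, it's possible to weaken cells for nothing. Protein delivery with the peptide reagent Xfect is such a case: a 465 kDa enzyme enters this yeast about equally well with or without its wall, by a route nobody knows.

For the digestion to be dispensable, though, my transfer would have to work through a wall. PEG fusion works by pressing two plasma membranes together until they merge, and membranes with two walls between them cannot touch. These are the textbook conditions for using spheroplasts.

So the plan is ready. I'll digest both strains, wash them gently in sorbitol, mix equal numbers, add the PEG and calcium, and plate in osmotically supported regeneration agar.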